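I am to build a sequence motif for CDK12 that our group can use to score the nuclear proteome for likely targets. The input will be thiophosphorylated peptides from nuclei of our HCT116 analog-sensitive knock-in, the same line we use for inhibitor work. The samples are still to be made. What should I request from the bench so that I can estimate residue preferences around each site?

These lists arise when the engineered kinase transfers thiophosphate from a bulky ATP analog to nuclear proteins, whose tagged peptides are then purified and sequenced. My motif can therefore reflect only what gets labeled. At knock-in levels, CDK12 labels so little that even the polymerase II C-terminal domain goes undetected, however well the inhibitor works. I would be fitting a model to a sparse list missing the best-known target.

So my main request is that they express extra Flag-tagged analog-sensitive CDK12 in that line. This gives about fourfold more candidates, including the polymerase. I also need an immunoblot showing increased expression and Flag purification with mass spectrometry showing bound cyclin K.

I'll intersect two biological replicates, then subtract sites from analog-treated wild-type nuclei and ordinary-ATP-treated overexpressing nuclei. Off-target sites might survive and distort the motif, so I want inhibitor phosphoproteomics at normal kinase levels, including THZ531 because CDK13 can compensate. Only a minority should drop, and I'll leave the remainder unclassified. I'll build the motif from responsive sites and test representative ones with purified CDK12 for direct phosphorylation.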